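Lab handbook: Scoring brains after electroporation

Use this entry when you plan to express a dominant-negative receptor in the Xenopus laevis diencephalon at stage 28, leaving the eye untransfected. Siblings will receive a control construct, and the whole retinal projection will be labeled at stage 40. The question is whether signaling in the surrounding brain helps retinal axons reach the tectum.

1. Divide the tract's greatest width beyond the mid-diencephalic turn by its perpendicular width at the turn, even when the tectum is innervated. Inhibition confined to the brain can stop many axons there, as dominant-negative AKT does. The rest arrive and can earn a normal score, although the tract narrows by roughly half.

2. Use blinded lateral images of roughly 15–30 well-filled brains per construct. Take landmarks, edges and the measurement endpoint from pilot controls, so that both groups are judged alike.

3. Enter zero when no axons pass. List tracts that never reach the turn separately, because they provide no denominator.

4. Review both widths and bundling. Spreading at the turn depresses the ratio, while spreading farther along can mask a stall.

5. Follow up a thin tract with endings at the turn in older embryos, since slow growth can resemble stalling.

6. Compare ratios and the usual guidance scores with the control construct. If the tract narrows beyond the turn, conclude that inhibition in brain tissue is sufficient to produce that defect.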